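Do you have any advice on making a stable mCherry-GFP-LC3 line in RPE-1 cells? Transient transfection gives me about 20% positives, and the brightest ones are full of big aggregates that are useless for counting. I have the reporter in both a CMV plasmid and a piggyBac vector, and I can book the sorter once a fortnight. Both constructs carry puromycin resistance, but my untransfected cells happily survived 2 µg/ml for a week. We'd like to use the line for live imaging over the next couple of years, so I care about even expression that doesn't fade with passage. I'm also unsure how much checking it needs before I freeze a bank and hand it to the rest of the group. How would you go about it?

Use piggyBac and select by sorting, since hTERT RPE-1 cells are usually already puromycin resistant. Check the promoter, because CAG or EF1α resists silencing better than CMV.

Transfect at about 3:1 transposon to transposase, with modest DNA to limit copy number. After two weeks, once transient expression has faded, sort a narrow, low-to-moderate double-positive population. Sort again two to four weeks later. Keep this pool, cloning only if expression remains uneven.

Before banking, confirm that fed cells show mostly diffuse fluorescence, starvation increases red-only puncta, and bafilomycin (100 nM, 2 to 4 hours) turns them yellow. Check mycoplasma, STR identity and growth against parental cells.

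Freeze early backups, and release the bank once expression holds for ten passages. Have everyone thaw afresh every two months.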